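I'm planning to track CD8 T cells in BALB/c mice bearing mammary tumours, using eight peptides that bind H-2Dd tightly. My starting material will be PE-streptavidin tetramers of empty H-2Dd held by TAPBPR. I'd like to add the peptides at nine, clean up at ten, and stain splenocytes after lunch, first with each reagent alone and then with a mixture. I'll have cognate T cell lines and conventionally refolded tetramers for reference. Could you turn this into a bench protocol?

Add the peptides the day before and load overnight. After just an hour, even with a tight binder, TAPBPR stays on H-2Dd tetramers however thoroughly you wash, and you need about 2.5 times as much reagent for half-maximal staining. That is known for only one peptide, so check each of your eight as follows.

1. Set up eight separate reactions and a no-peptide control. If you want barcodes, attach them first. Add a tenfold molar excess of peptide and leave overnight at 4 °C.
2. In the morning, block free streptavidin sites with a tenfold molar excess of biotin for one hour at room temperature.
3. Wash each reaction on its own 100 kDa spin filter with 1,000 volumes of PBS.
4. Run the retained material on SDS-PAGE next to the control. The TAPBPR band should be gone. This shows that the bulk of the chaperone has left, but is only indirect evidence of loading. If a band remains, hold that reagent back, review the washing, and check that its peptide binds.
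5. Titrate on your cognate lines alongside refolded and irrelevant-peptide tetramers. Even with overnight loading, expect half-maximal staining to take nearly three times the refolded concentration, although both should stain the same population at 1 µg/mL.
6. Before making the mixture, offer a sample of washed tetramer a different high-affinity peptide, and confirm that it doesn't stain T cells specific for that peptide.

Do the last step even if the gel is clean. Leftover TAPBPR swaps peptides on human HLA-A*02:01 tetramers, and washing it out stops detectable swapping there. You can't assume the same for H-2Dd, because the chaperone is a catalyst and also binds the loaded molecule.

Schedule the mice for after these checks, and put into the mixture only those reagents that show neither TAPBPR nor exchange.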